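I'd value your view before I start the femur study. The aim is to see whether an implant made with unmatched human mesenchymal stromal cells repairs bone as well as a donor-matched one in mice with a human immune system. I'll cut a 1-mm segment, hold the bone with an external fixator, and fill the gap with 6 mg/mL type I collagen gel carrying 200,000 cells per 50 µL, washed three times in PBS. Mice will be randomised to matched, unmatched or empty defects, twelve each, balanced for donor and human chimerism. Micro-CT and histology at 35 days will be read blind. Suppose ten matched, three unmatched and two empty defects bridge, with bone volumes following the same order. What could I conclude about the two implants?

The first thing I notice is that your empty defects have no gel, and collagen can provide a scaffold for host cells to grow into. So could the carrier be doing the healing? To change your answer, it would have to help one implant more than the other, and both contain the same gel at the same concentration, with the same cell dose and washes. Whatever it contributes is shared. Also, if the gel reliably healed this gap, I'd expect the unmatched implants to do well, yet only three bridge against two empty defects. A gel-only group would tell you how much repair the cells add, but you don't need one to compare these implants.

That leaves ten of twelve against three of twelve, or 83% against 25%. Fisher's exact test gives a two-sided p of roughly 0.01, and the bone volumes point the same way. With randomisation, balanced donors and chimerism, and blind reading, I'd trust that difference, although twelve mice per group leaves its size fairly imprecise.

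You could conclude that the unmatched implant repairs bone less well than the matched one at 35 days in these humanised mice. It showed no clear advantage over an empty defect, though these numbers can't exclude a modest benefit. I'd go ahead with the study as designed.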